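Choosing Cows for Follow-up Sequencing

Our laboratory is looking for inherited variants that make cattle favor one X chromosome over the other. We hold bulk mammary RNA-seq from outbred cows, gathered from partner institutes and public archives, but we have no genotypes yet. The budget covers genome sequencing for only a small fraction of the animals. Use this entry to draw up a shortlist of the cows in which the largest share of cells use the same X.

Each library is made from the combined RNA of many cells, and its reads supply both the SNP calls and the allele counts. Anything that unbalances alleles throughout the genome therefore unbalances the X too. Mixed material is a possible, unproven cause. Ranking on the X alone draws these samples toward the top of the shortlist.

1. Correct mapping bias and remove SNPs with a cohort mean reference fraction outside 0.40–0.60, because alignment can favor one allele.
2. Require ten reads for each allele and retain the best-covered SNP per gene, to limit false calls and double counting.
3. Mask pseudoautosomal and escape regions, which dilute skew. Locate them as megabase bins averaging less than about 0.65 in cows provisionally scoring at least 0.70. Reduce both numbers if skew is uncommon.
4. Fold reference fractions as x = max(r, 1 − r), since phase is unknown. Using ten SNPs or more, maximize the likelihood under Normal(x; μ, σ) + Normal(x; 1 − μ, σ), for μ between 0.5 and 1.
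5. Put each cow's two autosomes most similar in size to the X through identical calling, SNP filtering and fitting. Never skip this, because bias filters, narrow intervals and agreement along the X cannot expose global imbalance. Confirm that our usual autosomal range is 0.50–0.60.
6. Strike off any sample with either autosome at or above 0.60, and plot all three estimates pairwise. Three raised values indicate a global effect. One raised autosome suggests other allelic effects that could also reach the X.
7. Rank the survivors by μ, which now approximates a cell fraction of unknown parental origin. Leave values under 0.60 unranked, as they are hard to tell from balance.

Note on the shortlist that this empirical screen cannot exclude X-specific artifacts, and that the most extreme cows will be missed without DNA because they appear homozygous.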